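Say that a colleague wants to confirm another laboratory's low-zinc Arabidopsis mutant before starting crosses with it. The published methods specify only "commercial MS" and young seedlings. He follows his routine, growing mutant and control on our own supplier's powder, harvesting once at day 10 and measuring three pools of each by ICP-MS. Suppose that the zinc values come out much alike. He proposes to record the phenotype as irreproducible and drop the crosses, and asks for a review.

Keep the line, and check both laboratories' MS formulations for citrate, ferric citrate included, before judging the phenotype. Products sold as MS can differ here, with one said to carry 50 µM. Besides lowering iron in 10-day seedlings, citrate can make a zinc deficit visible in a mutant that otherwise looks much like its control at that age. His side-by-side control cannot rule this out.

Whether that explains this disagreement has to be tested. If either product contains citrate or has an undisclosed recipe, he should first try MS built from individual salts, with one batch divided into 0, 50 and 100 µM citrate treatments at pH 5.7. Both genotypes should go on each, and on his usual powder, in triplicate.

He should also harvest around day 13 as well as day 10, since a deficit can develop later without any citrate. At each age, he should test whether citrate changes the genotype difference, using the same measure as the publication, whether total zinc or concentration.

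If low zinc appears only with citrate or only in older seedlings, he should record it as reproduced under those conditions and use them to score the crosses.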